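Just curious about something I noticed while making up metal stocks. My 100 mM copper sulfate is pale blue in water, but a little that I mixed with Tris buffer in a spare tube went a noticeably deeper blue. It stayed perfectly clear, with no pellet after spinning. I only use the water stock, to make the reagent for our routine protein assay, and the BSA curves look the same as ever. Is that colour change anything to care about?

No, that's normal, and your protein assay is unaffected.

Tris binds copper(II) through its amine and hydroxyl groups, displacing some of the water around the metal. The resulting complex absorbs more strongly and at shorter wavelengths, so it looks a deeper blue, much as copper does with ammonia. It's also soluble, which is why you saw no pellet.

Your water stock never met the Tris, and the unchanged BSA curves confirm that the reagent is working. Put the spare tube in the copper waste and carry on using the stock as usual.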